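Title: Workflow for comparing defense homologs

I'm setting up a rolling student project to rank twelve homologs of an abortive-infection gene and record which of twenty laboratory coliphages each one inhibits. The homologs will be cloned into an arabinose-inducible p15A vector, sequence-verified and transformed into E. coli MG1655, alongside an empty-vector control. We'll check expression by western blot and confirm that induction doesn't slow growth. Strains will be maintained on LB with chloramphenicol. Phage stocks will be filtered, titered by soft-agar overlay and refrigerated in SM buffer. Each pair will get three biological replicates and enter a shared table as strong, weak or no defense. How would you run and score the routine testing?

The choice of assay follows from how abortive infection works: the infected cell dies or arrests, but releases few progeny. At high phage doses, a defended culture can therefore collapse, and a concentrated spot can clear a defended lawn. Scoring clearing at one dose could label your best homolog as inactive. Diluting to single plaques is the usual answer, but what would a leaky homolog look like there? If infected cells still release a fraction of their normal progeny, nearly every phage may still found a plaque, and the titer will match the control. The same shortfall compounds with each cycle in a spreading infection, so it could amount to substantial protection. Your table depends on separating weak from absent defense, which is just where plaque counts risk being least informative. Repeating the plates would not help, whereas counting the phage produced would.

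I would measure multiplication in liquid for all pairs, alongside the overlays. Add about 0.001 phage per cell to matched, induced test and empty-vector cultures, and to cell-free medium to measure input. Shake for roughly three hours, choosing a time when that phage's control has risen at least a hundredfold and is still climbing. Then titer the cell-free samples on a defense-free lawn. Record log10 of control yield over test yield for the three replicates, and rank within each phage. Call little or no net replication, or a large plating drop, strong and a smaller reproducible reduction weak, reserving "no defense detected" for pairs negative in both assays.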